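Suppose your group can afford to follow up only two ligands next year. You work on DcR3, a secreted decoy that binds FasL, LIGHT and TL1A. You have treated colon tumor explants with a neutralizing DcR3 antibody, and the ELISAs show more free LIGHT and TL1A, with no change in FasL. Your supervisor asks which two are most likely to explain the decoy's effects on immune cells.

Most of you have already crossed out FasL. But what would you see if DcR3 were loaded with FasL and your antibody couldn't pry it loose? You would see these very data. Leaving turnover aside, each increase is the amount held multiplied by the share released, and an antibody can release one ligand while leaving its neighbor on an overlapping site.

So spend a day on a plate before you commit a year. Immobilize DcR3, block, and let each ligand bind in its own wells. Only then add antibody or isotype at about the explant dose, keeping ligand constant. The order matters because you are asking about complexes that already exist. Wait about six hours, wash, and detect retained ligand. Subtract background, divide the antibody signal by the isotype signal, and take that from one. That is your share released.

If FasL comes off and your ELISAs truly measure free ligand, ranking it lower is reasonable, though fast clearance remains possible. If it stays on, FasL remains a candidate. Deplete DcR3 or measure its complexes before you choose.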